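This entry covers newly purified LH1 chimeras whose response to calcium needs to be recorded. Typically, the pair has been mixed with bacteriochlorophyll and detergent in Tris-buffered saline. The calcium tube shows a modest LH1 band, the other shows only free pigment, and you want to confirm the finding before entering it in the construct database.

The usual first move is to retry in classic phosphate buffer alongside wild type. However, phosphate precipitates calcium and has an ionic strength around 0.12 M, which wild type tolerates.

1. Use only 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. This keeps ionic strength below 0.02 M, whereas 0.06 M can abolish a chimera's calcium-free assembly.
2. Compare no addition, 5 mM CaCl₂ and 15 mM NaCl, to separate calcium from salt effects.
3. Record blanks as "not detected", because weak assembly can hide.
4. Test increasing salt, because these limits rest on little evidence.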